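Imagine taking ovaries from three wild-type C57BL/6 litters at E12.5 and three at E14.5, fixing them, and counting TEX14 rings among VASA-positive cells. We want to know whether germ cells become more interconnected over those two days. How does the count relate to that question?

A ring enters your tally only if it is labeled, so the TEX14 count roughly equals the RacGAP count multiplied by the fraction carrying TEX14. That fraction goes from about 0.5 to 0.9. An unchanged RacGAP count thus yields a 1.8-fold TEX14 increase, and RacGAP rings per germ cell indeed do not rise.

The rings you would miss may be young bridges or transient midbodies, so neither tally settles connectivity. Add RacGAP to the stain, divide each marker's ring count by germ-cell number, and present both alongside the labeled fraction.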